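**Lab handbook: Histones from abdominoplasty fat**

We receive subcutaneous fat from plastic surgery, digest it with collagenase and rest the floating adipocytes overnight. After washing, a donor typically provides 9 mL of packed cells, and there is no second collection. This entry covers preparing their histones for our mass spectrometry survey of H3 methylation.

1. Drain the cells and Dounce them whole in 0.33 M sulfuric acid, trying one cell volume. Isolating nuclei beforehand can forfeit half your histones or more.
2. Spin for 10 minutes at 250 × g and discard the oil. These cells are mostly fat, so little contaminating protein remains.
3. Remix the pellet and aqueous layer, because both may hold histones, and rotate for 2 hours at 4°C.
4. Clear acid-insoluble protein at 100,000 × g for one hour at 4°C.
5. Precipitate the supernatant with 25% trichloroacetic acid to collect the histones.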